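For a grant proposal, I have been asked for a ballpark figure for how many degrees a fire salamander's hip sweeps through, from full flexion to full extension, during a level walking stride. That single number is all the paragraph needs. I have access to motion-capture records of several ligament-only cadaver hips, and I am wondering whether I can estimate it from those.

Walking and cadaver hips cover a similar total flexion-extension arc, but in at least one fire salamander both walking endpoints read further toward extension, overshooting the pooled limit by about 20°. That would matter if I needed peak extension or were ruling poses out, and I would then want the alignment checked.

I only need the width of the arc, though, and shifting both ends together leaves that unchanged. I'll subtract the flexion endpoint from the extension endpoint of the pooled cadaver range, round the result, and quote it as a rough cadaver-based estimate.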